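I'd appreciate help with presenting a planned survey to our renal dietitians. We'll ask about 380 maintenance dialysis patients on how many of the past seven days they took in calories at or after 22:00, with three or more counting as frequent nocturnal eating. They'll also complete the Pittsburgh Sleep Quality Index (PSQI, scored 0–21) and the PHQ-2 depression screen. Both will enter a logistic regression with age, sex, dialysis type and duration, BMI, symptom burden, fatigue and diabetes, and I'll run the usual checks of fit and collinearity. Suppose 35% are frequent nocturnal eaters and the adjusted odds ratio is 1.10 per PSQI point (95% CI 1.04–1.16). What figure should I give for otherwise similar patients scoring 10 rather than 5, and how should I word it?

Let's put the arithmetic up first. The model multiplies the odds by 1.10 for each point, so five points gives us 1.10 to the fifth power, or 1.61. Doing the same to the limits gives 1.22 to 2.10. This assumes a roughly straight line on the log-odds scale, which your fit checks will cover, and both scores are ordinary values in dialysis patients.

Could cutting at three days have manufactured the association? If sleep were unrelated to night eating, a cut chosen beforehand would not systematically create a link. For it to vanish at two or four days, poor sleep would have to shift people across just that one boundary, which is unlikely for a graded habit. Dichotomising mainly costs us precision, so we simply state the definition.

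The more practical risk is that listeners hear "61% more likely". With an outcome as common as 35%, odds and probabilities part company. If we take a patient with a 30% chance at a score of 5, the odds are 0.43. Multiplying by 1.61 gives 0.69, a probability of 41%. That is about 11 percentage points higher, or roughly 1.4 times as likely. The 30% is illustrative, so once you have data, use the model's average predicted probabilities at 5 and 10.

So we give 1.6 and say: "Among otherwise similar dialysis patients, those with a PSQI score of 10 had about 1.6 times the odds of eating at or after 22:00 on three or more days a week, compared with those scoring 5, who sleep better (95% CI 1.2–2.1). That corresponds to roughly four in ten patients rather than three in ten. The survey cannot tell us whether poor sleep leads to night eating or the reverse."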